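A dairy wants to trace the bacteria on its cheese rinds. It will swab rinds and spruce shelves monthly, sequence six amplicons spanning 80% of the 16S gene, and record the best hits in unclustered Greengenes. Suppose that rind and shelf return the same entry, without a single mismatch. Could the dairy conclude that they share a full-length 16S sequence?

The inference runs from agreement in part to identity of the whole. That is safe only when nothing else fits the part examined, and in a collection crowded with near copies, something often does. A single rival that differs only in the unexamined portion is enough.

Here the unexamined portion is a fifth of the gene. Two different sequences could give identical reads and receive one label, so the dairy would overstate the link.

Even without errors, six such amplicons single out only about 40% of unclustered Greengenes entries, against about 20% for V4. The extra regions shorten candidate lists greatly, but most entries retain company. Run in silico PCR on the whole database, keep only the bases read, and list every entry matching the hit in all regions. Report that rind and shelf share this group, and sequence the whole gene from isolates if the stronger claim is needed.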